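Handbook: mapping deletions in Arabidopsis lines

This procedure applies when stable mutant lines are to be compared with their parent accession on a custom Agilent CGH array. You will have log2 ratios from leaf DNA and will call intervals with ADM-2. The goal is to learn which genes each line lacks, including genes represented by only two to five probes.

1. Set the threshold to 6, with Fuzzy Zero disabled. On one human design, 8 forfeits around half the true calls, mostly short ones. That share includes unvalidated database matches, and the loss in plants needs checking.
2. Filter by depth, since long, shallow artifacts can pass even 8. Require two or more probes, a mean below −0.3, and at least a third of the probes below −0.8. Three-probe calls need two such probes.
3. Read every profile with a second trained person, including rejected and uncalled regions, because software misses real deletions.
4. Verify deletions by qPCR or another independent assay before reporting them, as convincing profiles can be false.
5. Check the settings on routine-quality arrays carrying about ten confirmed short deletions found by other means. Run 6 and 8, each with and without filtering, to see what they miss. If the filter removes confirmed deletions, let it only guide inspection. Stay at 6 unless 8 recovers every deletion that 6 does.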